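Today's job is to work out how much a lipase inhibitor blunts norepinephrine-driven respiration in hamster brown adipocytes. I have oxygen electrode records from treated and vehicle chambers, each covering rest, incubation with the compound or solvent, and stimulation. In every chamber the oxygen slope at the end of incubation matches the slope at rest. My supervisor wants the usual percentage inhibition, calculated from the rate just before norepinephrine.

I would distrust that reference point if the compound had sped up resting respiration, as thapsigargin can in fat cells. A higher start would then make an unchanged peak look inhibited. These slopes are the same before and after incubation, though, so there is no drug-induced rise to subtract by accident.

I will proceed as asked. For each chamber I subtract the rate just before norepinephrine from the peak rate, then calculate 100 × (1 − mean treated increment / mean vehicle increment). Starting from the untreated rate would give the identical percentage.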